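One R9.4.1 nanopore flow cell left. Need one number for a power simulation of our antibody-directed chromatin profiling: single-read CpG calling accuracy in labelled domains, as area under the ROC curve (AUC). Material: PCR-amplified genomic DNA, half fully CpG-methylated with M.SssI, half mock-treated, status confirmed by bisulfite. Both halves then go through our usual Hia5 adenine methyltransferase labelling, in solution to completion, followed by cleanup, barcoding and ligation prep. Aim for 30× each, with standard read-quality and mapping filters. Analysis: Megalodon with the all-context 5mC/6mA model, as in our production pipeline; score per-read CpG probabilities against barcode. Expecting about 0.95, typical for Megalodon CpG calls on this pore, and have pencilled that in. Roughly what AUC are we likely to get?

The AUC measures how well per-read CpG scores separate the two barcodes. Those scores derive from ionic current, which in an R9.4.1 pore depends on roughly five or six bases at once. Any modification within that window can shift the signal attributed to the cytosine.

The truth labels are secure, since PCR erases native methylation and bisulfite confirms the M.SssI treatment. Coverage is also ample: 30× supplies millions of calls, although depth improves only the precision of the AUC and not single-read discrimination.

The important difference from an ordinary CpG benchmark is Hia5. Labelling naked DNA to completion converts most adenines to 6mA. Taking adenine as about 30% of bases, the chance that three flanking bases on each side of a CpG contain none is 0.7 to the sixth power, or about 12%. Nearly nine in ten CpGs would therefore be read together with at least one potential 6mA.

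Labelling both halves equally does not cancel this. The current shifts vary with sequence, so they can make unmethylated CpGs look modified and mask methylated ones, broadening both score distributions. Nor does the all-context model guarantee a rescue. Having outputs for both marks does not mean it can resolve them when densely packed in the same window. Quality filters may discard the worst reads, but the survivors will still carry 6mA.

The size of the loss can only be estimated. If the 12% of unaffected sites retain an AUC near 0.95 and the rest fall to between 0.6 and 0.85, the pooled value is roughly 0.65 to 0.85. Antibody-directed labelling of chromatin is sparser than saturation, so real domains should perform somewhat better, making this a conservative input.

The pencilled 0.95 should be replaced with an expected AUC of about 0.75, and the simulation checked across 0.65 to 0.85 until the flow cell supplies a measured value.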